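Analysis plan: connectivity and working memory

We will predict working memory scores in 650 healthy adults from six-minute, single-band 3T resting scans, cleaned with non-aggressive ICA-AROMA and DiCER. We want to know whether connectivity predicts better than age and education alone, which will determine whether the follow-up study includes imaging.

In such scans, ICA-AROMA finds different components on each run, changing prediction accuracy, and DiCER widens the spread. A single run could therefore misstate the advantage of imaging. With preprocessing, exclusions and validation folds fixed, we will run ICA-AROMA ten times from different random starts. Each output will pass separately through nuisance regression, DiCER, filtering, connectivity estimation and prediction. We will report the mean, minimum and maximum accuracy, and recommend imaging only if its advantage over age and education holds across that range.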